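A fly geneticist would naturally assume that a well-designed interfering RNA lowers only its target. Yet sustained silencing of one transmitter-release gene can reduce a partner almost as much as direct targeting does, possibly through coordinated regulation. Where functions are coupled, one intervention can disable several, making its target look more necessary than it is.

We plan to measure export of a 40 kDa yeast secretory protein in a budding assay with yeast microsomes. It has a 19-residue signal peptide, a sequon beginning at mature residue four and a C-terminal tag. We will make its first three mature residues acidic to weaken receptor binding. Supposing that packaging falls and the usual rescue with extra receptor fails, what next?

This edit also has a possible second victim, although coupled by proximity: the adjacent glycan corresponds to the fly's partner gene. Extra receptor wouldn't replace it, and we might wrongly call the motif indispensable.

Acidic residues between a cleavage site and a nearby intact sequon can block glycosylation while sparing cleavage. Results elsewhere are mixed, and in yeast this is a suspicion to test.

1. Make asparagine-to-glutamine standards from both constructs.
2. Compare proteinase K-protected bands on a long gel. Look for the mutant alongside both standards, 2–3 kDa below wild type.
3. Treat with Endo H. A mutant that shifts down has its glycan.
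4. If it has none, confirm that glycan-free wild type is packaged, then repeat the comparison and rescue in that background.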